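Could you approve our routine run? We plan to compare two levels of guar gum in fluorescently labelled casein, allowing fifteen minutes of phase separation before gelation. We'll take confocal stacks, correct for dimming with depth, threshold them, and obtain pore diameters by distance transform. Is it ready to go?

Fading deep in the stack is the obvious concern, but your correction covers that. I'm more interested in how walls are recognised, which is by bright outline alone. That lets in other objects of similar appearance. Pollen counters, for example, mistake stained blobs for viable grains and so favour the varieties that have them.

Any casein droplets inside your pores would become extra walls. Diameters would drop, and you might attribute that to guar restricting pore growth.

I don't know that casein does this, but other coarsening gels can trap labelled matrix in one formulation only, spoiling diameters despite correct thresholding. So first scroll through pore interiors at both guar levels. If you find droplets, identify those wholly surrounded by pore in 3D and count them as pore in a second mask. Check that against manual wall-to-wall measurements, then run both conditions identically.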